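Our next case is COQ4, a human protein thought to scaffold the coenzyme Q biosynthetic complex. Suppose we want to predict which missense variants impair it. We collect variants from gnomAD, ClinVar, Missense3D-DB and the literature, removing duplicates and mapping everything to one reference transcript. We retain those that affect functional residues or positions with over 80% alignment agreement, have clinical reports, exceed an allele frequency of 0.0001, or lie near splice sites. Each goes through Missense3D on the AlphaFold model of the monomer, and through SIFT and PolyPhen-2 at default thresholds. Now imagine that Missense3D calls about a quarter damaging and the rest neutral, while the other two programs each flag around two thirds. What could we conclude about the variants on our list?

Each variant begins as a nucleotide change and is first filtered. Selecting conserved positions enriches for exactly what SIFT and PolyPhen-2 score, so their two thirds is partly built in, and their agreement is not independent confirmation. Rare, unreported variants at other positions are mostly left behind.

The change is next reduced to an amino acid substitution. Any splicing effect disappears here, since none of the three programs assesses it. This probably affects only a few variants.

Finally, Missense3D asks whether the substitution disrupts an isolated chain. The model lacks partner proteins, membrane and bound metal or substrate, and says nothing about mitochondrial import. A surface substitution could therefore abolish binding while leaving the fold intact and scoring neutral. For a proposed scaffold, this blind spot could cover a substantial share of the gap between the programs.

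The flagged quarter are thus candidates for structural disruption, where model confidence is high, but the remainder cannot be called harmless, and neither fraction estimates how many impair COQ4. Conserved surface variants flagged only by SIFT and PolyPhen-2 remain plausible interaction defects. Resolving them requires complementation in COQ4-deficient cells, measuring coenzyme Q and complex assembly, with RNA analysis for those near splice sites.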